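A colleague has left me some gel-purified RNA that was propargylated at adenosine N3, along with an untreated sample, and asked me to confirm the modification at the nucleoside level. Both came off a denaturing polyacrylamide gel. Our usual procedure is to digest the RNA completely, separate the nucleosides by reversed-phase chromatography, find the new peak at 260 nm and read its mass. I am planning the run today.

I could follow that procedure and see no new peak even if the labelling worked. N3-propargyladenosine opens with water to a formamide and, by the end of gel purification, has also lost the formyl group. The remaining aminoimidazole seems to absorb poorly at 260 nm and can elute with guanosine, so a reduced adenosine peak may be all that UV reveals.

I will run both digests in positive mode and search by mass instead. My main target is m/z 296.13. I will also extract 324.13 for the formamide and 306.12 for the intact adduct, expecting little or none of either. If 306.12 is present, I will check its retention against N1, N6 and 2′-O propargyl standards before assigning it.

Because this route is inferred rather than directly proven, I want supporting evidence from undigested material. It should weigh 28.03 Da more than the control, whereas a fresh crude reaction should show 38.02 Da more. It should also shift on a gel after a copper-catalysed click with biotin azide, since the alkyne survives.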